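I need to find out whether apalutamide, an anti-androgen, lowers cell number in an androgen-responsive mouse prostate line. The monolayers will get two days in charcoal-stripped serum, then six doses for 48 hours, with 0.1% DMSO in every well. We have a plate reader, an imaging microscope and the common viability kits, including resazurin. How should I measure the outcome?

Solvent toxicity is the obvious concern, but the DMSO is low and identical in treated and control wells.

The convenient kits, though, report something cells do, and I want to know how many there are. An indirect indicator can have several inputs, and an intervention may act on the wrong one. Bacteria lacking efflux pumps can look starved of iron because one iron-regulated gene is turned up, when an envelope stress response is actually responsible.

Resazurin has two inputs, cell number and reduction per cell. Should apalutamide increase the second, I might miss real inhibition or even record stimulation.

There is a specific reason to suspect this. In androgen-deprived prostate cancer monolayers, 48 hours of enzalutamide or abiraterone acetate can raise fluorescence while DNA and ATP stay put or sink slightly. Cell-free controls miss it, and the mechanism is unsettled. I don't know that my drug and line behave alike, so I'll make counts of stained nuclei the primary measure. In matched wells at all six doses, I'll also read resazurin, DNA and ATP, each relative to stripped-serum vehicle. I'll adopt the dye for later plates only if relative fluorescence divided by relative DNA stays near one across independent experiments.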